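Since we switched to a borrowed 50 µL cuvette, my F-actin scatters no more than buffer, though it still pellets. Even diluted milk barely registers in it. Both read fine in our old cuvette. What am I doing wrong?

My best bet is that the cuvette's window is at the wrong height for your instrument. Microcuvettes come with different centre heights (the Z dimension), commonly 8.5, 15 or 20 mm, and a mismatch sends the beam into the black wall. Since milk fails too, your actin isn't the problem.

To check, set the excitation to about 530 nm, dim the room and find the green beam with a strip of white card. Compare its height above the holder floor with the distance from the cuvette's base to the middle of its window.

- If the window is too low, raise the cuvette with the maker's adapter or a firm, flat spacer. Adjust with diluted milk until the signal peaks. If it is too high and the cuvette is fully seated, you need a different holder or cuvette.
- If the heights match, count the windows. An absorbance microcuvette has only two, opposite each other, and blocks light at 90 degrees. You need a fluorescence cell, turned so that one window faces the source and another faces the detector.
- If both are right, it may be underfilled or have a trapped bubble. Try 70 to 100 µL, loaded from the bottom with a gel-loading tip.

Once milk reads well above water, compare buffer with an F-actin sample that worked in the old cuvette. The small aperture may give fewer counts even when aligned, so judge by the ratio of sample to buffer and adjust the slits or detector voltage as needed. For kinetics, leave the cuvette seated and pipette in and out, because small shifts change the baseline.

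If it can't be aligned, go back to the old cuvette or get a 3 × 3 mm fluorescence cell with an adapter for your instrument. If the aim is to save protein, 5 to 10% pyrene actin in a plate reader also works well at 50 to 100 µL per well.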